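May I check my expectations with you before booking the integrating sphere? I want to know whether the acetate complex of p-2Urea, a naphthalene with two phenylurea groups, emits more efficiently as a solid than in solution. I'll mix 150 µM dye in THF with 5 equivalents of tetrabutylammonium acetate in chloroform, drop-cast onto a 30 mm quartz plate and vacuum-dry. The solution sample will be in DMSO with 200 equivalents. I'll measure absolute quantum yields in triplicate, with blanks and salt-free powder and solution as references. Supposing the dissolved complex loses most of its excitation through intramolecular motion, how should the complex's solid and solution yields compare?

I'll start by following the dye into each sample, since five equivalents against 200 makes me wonder whether both contain the complex. DMSO competes strongly for urea hydrogen bonds, which explains the large excess there. THF and chloroform compete much less, and evaporation concentrates both partners, so five equivalents should suffice. Dye and salt both stay on the plate under room-temperature vacuum. Substantial free dye seems unlikely, and comparison with the salt-free spectra should reveal it.

The surplus salt stays too, so could it raise the yield by spacing the dye out? If each dye binds two acetates, the three spare equivalents make up roughly half the film's mass. That approximately doubles the volume per complex and increases average separation by only about a quarter, in a material already spaced by bulky counterions. The dye is still at roughly 0.5 M, thousands of times more concentrated than a typical measurement solution. The salt could relieve some contact quenching and affect the exact yield, but spacing alone only brings the film closer to the isolation that dissolved molecules already have. It cannot readily explain a yield above theirs.

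Next I follow the excitation. In DMSO, by your premise, most is lost through motion. In the dry film, hydrogen bonding and packing restrict that motion, leaving more to emerge as light. Some light could be reabsorbed before detection, but half a millilitre of dye solution deposits only about 30 µg. I expect little reabsorption from so thin a film, and it would lower the solid's apparent yield.

I therefore expect the solid complex to have a clearly higher quantum yield than the dissolved complex, although I can't predict the factor. I would book the sphere, keep the hygroscopic film dry until measurement, and report its yield as that of the film cast with five equivalents of salt.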